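How much of a number belongs to the thing on its label? I have been reading about ranking secreted peptides by RNA sequencing. Some genes pile up reads in their untranslated tails, for reasons nobody knows, and whole-transcript counts then flatter peptides that are barely made.

My other reading was on polymer biodegradation. The standard test credits microbes with all the carbon that vanishes from solution, though some probably clings to sludge or glass. Oxygen uptake can tell a much more modest story. The mechanisms differ, but both totals include something unintended.

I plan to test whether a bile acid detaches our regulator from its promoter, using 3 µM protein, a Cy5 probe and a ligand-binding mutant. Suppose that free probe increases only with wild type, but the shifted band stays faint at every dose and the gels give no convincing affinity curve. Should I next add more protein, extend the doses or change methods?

I would be calling probe bound merely because it had left the free band, and disappearance can have several causes. The faint complex would be my coding region, or my carbon actually metabolised. Precipitate could be the remainder. A bile acid that prevented it would make me overestimate release, and extra protein might worsen matters.

So I should change methods. The mutant cannot reassure me, because keeping the protein soluble requires ligand binding too, and can free probe with affinity nearly unchanged. I will measure complex, wells, smear and missing signal against the DNA-only lane. Then I will spin the mixtures, reducing protein if much pellets, and obtain thermophoresis Kd values without ligand, with saturating ligand and with a nonbinding analogue.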